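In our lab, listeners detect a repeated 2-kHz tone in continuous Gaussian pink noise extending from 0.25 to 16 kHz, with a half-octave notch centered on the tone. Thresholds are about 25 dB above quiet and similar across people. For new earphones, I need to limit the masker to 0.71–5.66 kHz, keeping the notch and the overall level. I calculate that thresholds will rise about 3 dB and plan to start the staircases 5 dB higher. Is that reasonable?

Yes, go ahead. Narrowing a masker to three octaves around a signal can cost far more than energy predicts when the masker consists of a few randomly changing tones. In that case, listeners lose the easy separation of signal from masker that widely scattered tones allow. Your masker is continuous Gaussian noise, which offers no distinct tones to confuse with the signal. Detection is governed mainly by the noise power passing through the auditory filter at 2 kHz, so the ordinary calculation applies.

Pink noise has equal power per octave. Excluding the notch, your width falls from 5.5 to 2.5 octaves. At fixed overall level, power per octave therefore rises by 10 log10(5.5/2.5), or 3.4 dB. The regions you are removing contribute very little masking at 2 kHz, and your thresholds are well above quiet, so they should rise by about the same amount.

Calibrate the new earphones, confirm that the notch is preserved at their output, and start the staircases 5 dB higher as planned.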